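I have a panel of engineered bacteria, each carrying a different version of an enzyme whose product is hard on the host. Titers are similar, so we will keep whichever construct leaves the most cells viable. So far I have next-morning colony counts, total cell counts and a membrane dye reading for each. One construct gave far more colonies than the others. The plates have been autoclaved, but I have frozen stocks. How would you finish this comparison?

I would plate again before choosing, and this time follow each construct until its count levels off. Product-stressed cells may go on forming new colonies for about five days, with delays that vary between enzyme versions. Your leader may simply restart fastest, while a slower construct has many more survivors.

1. Grow independent cultures of each construct and an inactive-enzyme control, and harvest them at the same age. Measure total cells/mL by flow cytometry and repeat the dye reading.
2. Spread several dilutions on nonselective agar. Keep them all, because a nearly empty plate may become the one you need. Carry blank plates along to detect contamination.
3. After a night at the normal growth temperature, mark each colony and write down a provisional total.
4. Transfer the plates to room temperature, guard against drying, and mark additions every day. Allow five days or more.
5. Finish only when every construct has had two successive days with nothing new. This step matters most, because stopping sooner penalizes slow recovery as though it were death.
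6. Choose plates with about 30–300 final colonies. CFU/mL is colonies divided by the product of mL plated and dilution, written as a fraction. Divide CFU/mL by total cells/mL to get the culturable fraction, which should be near one for the control.
7. Rank by that fraction, and report time to plateau and dye results alongside it. Lateness does not guarantee good survival, and an intact membrane does not guarantee a colony.

Finally, divide each first-morning count by its final count. Quick counts are a fair basis for comparison only if those ratios are alike. Evidence for the five-day figure is thin, so establish the endpoint afresh whenever you change the construct or harvest age.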